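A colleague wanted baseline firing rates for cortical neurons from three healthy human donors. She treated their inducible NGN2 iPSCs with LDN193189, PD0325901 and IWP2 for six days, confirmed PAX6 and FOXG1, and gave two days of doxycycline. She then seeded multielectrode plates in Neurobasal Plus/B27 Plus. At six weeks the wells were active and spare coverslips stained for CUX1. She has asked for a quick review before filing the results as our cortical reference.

The cortical label is not yet justified, because of the seeding medium. Her patterning was sound, but freshly induced neurons can still change regional identity. Meeting Plus at that stage raises posterior genes such as HOXA1 and lowers TBR1. Neither endpoint would catch this, since shifted neurons remain active and even unpatterned NGN2 neurons express CUX1.

She should test the remaining cultures for FOXG1, TBR1, HOXA1 and PRPH. For the reference itself, she should repeat the same patterning and induction, then seed in standard Neurobasal with B27 without vitamin A, retaining her other additives. Every feed should stay retinoid-free until seven days after seeding. She can then move to Plus, which encourages firing while changing gene expression little.

Two weeks after seeding, roughly four in five cells should stain for FOXG1 and for TBR1, with little HOXA1 or PRPH. Even then, "telencephalic" is the safer label. Few lines have been examined, so she should check each donor with parallel wells receiving Plus at seeding, after a week or never.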